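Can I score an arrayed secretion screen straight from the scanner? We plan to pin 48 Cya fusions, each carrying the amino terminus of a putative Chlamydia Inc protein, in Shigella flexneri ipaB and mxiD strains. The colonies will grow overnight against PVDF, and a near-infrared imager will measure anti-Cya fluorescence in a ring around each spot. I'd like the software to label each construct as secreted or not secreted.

Let it call ipaB-only halos positive, but have it label empty rings "retest". Most Inc fusions without a halo are secreted in liquid culture. Grow each of those in both strains to exponential phase, then immunoblot the pellet and 25-fold concentrated supernatant for Cya. Confirm that cAMP receptor protein stays in the pellet, excluding lysis, and that IpaD reaches the ipaB supernatant, showing that secretion works. Judge release against expression, discounting a mere trace of a very abundant fusion. Add every construct with a clear share released only by ipaB to your secreted list.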